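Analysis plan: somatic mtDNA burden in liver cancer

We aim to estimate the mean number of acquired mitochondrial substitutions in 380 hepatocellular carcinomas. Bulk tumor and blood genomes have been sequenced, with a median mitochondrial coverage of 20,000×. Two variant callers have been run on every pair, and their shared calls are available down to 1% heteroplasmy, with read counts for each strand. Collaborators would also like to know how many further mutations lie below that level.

The primary estimate will use heteroplasmy above 5%. Counting everything from 1% could inflate it severalfold, because systematic errors persist at high depth and can pass caller agreement, strand checks and blood subtraction.

Reference calls must exceed 5% in tumor, stay below 1% in blood, come from both callers and have two or more reads per strand. Positions 513–525 and 3105–3109 will be excluded.

We will display their spectrum by strand and trinucleotide context, treating the control region separately, and confirm that heavy-strand C>T and light-strand T>C dominate elsewhere. Identical plots will cover 1–2%, 2–3% and 3–5%. A bin fails if strand asymmetry weakens or transversions rise, above all T>G. Screening for oxidative C>A alone would be insufficient. The threshold will move down only if all newly included bins pass.

Evidence for 5% is limited and workflows differ, so these plots will govern our choice. Failed bins will be reported as unresolved, with no extrapolation below 1%. Our cutoff discards some real mutations, and answering the collaborators will require independent, error-corrected libraries from a subset of tumors.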